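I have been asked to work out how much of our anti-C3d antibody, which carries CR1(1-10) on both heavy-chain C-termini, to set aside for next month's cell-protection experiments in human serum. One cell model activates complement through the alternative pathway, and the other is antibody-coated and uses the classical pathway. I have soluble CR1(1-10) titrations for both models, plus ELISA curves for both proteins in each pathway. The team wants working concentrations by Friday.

I should give each model its own concentration range. From the same-plate ELISAs, I will calculate R = molar IC50(monomer)/IC50(fusion) for each pathway, then center each cell titration on the monomer's cell IC50 divided by the matching R. I expect roughly 6 to 12 for the alternative pathway, probably because the tethered units grip neighboring C3b molecules, but only about two for the classical. Simply halving the monomer concentration would overshoot the alternative-pathway midpoint three- to sixfold. A small pilot will check that the ratios carry over to our cells.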